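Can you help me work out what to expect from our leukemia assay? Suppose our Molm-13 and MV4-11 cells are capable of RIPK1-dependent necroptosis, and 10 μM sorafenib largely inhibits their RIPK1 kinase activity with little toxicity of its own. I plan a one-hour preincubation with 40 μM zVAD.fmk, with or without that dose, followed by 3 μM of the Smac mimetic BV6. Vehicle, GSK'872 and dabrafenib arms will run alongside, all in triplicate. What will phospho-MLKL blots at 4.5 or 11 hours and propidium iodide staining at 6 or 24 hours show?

I start with what the trigger does. BV6 depletes cIAPs and promotes autocrine TNF signalling, while zVAD blocks caspase-8, allowing RIPK1 to activate RIPK3, which phosphorylates MLKL. Inhibiting RIPK1 should therefore reduce both the band and the later membrane rupture.

What else does sorafenib do here? Both lines carry FLT3-ITD, so it will inhibit their growth driver, and I would normally worry about apoptosis obscuring the rescue. But its toxicity is stated to be low, and zVAD further suppresses that route. It would have to kill about as many cells as it saves to hide protection, which is unlikely even at 24 hours. It might also reduce TNF production, but that would push in the same direction, affecting only how much of the protection I attribute to RIPK1.

Then I consider the comparators. GSK'872 can provoke RIPK3-dependent apoptosis at higher concentrations, but that needs caspase-8, which zVAD inhibits. Dabrafenib can paradoxically stimulate ERK in cells with wild-type BRAF, but that should not bypass its inhibition of RIPK3. Matched, low DMSO should contribute little.

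Finally, I wonder about harvesting. Ruptured cells leak protein and pellet poorly, so a late blot could understate phospho-MLKL in the unprotected arm. That would narrow the difference, but is unlikely to erase it while cells are still entering necroptosis. I would use phosphatase inhibitors and probe total MLKL alongside.

I expect BV6/zVAD to induce phospho-MLKL at 4.5 or 11 hours and raise propidium iodide staining at 6 or 24 hours, with the earlier readings weaker in whichever line responds more slowly. Sorafenib should markedly reduce the band, with total MLKL broadly unchanged, and bring death substantially towards background, though perhaps incompletely at 24 hours. GSK'872 and dabrafenib should suppress both readouts too, while vehicle-only cells remain at baseline.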